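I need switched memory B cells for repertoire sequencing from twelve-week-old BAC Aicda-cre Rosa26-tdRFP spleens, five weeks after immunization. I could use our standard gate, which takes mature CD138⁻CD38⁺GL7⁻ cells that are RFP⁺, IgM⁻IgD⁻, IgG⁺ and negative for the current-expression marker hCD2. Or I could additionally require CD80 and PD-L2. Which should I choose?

Sorting on a fate label makes me wonder who else carries it, since unnoticed carriers get mistaken for the target. Even the supposedly neuronal synapsin promoter can label hair cells in a gerbil's ear.

Here the candidates are naive cells that switched on the reporter while developing. They can form most of the labelled mature population in young unimmunized mice. Experience varies between labs, so I'd check that background in transitional cells if RFP were my only evidence.

To contaminate this sort, however, they would have to pass the isotype gate. Naive cells carry IgM and IgD and haven't switched to IgG, so our standard panel already supplies independent evidence of memory. Requiring two more markers would discard real switched memory cells and narrow the repertoire. I'll use the standard gate.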